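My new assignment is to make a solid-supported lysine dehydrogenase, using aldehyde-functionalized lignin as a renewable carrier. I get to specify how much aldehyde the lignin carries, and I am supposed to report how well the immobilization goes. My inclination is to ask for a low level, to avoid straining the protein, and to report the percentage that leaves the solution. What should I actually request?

My inclination is wrong for this pairing. On lignin, a lysine dehydrogenase ends up with far less activity when aldehydes are scarce, and dense material gives something like thirty times as much. Nearly all the protein binds in both cases, so the percentage I meant to report would make a very poor catalyst look excellent. It wouldn't prove covalent attachment either, since quenched lignin can still adsorb most of an enzyme.

Nothing in the assignment requires a covalent link, so I can gain another two- to threefold with a polyethyleneimine layer. That means 16 h with 5 mL of the branched 60 kDa polymer (10 mg/mL, 100 mM bicarbonate, pH 10) per 0.5 g, filtration, 1 h in 5 mL sodium borohydride (1 mg/mL), and a wash. Then 5 mL enzyme (0.5 mg/mL, 10 mM phosphate, pH 8) goes on for 1 h at 25 °C.

I should expect recovery below that of conventional supports. I'll request about 1.5 mmol/g, coat it, and report units on the washed solid as a percentage of units offered.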